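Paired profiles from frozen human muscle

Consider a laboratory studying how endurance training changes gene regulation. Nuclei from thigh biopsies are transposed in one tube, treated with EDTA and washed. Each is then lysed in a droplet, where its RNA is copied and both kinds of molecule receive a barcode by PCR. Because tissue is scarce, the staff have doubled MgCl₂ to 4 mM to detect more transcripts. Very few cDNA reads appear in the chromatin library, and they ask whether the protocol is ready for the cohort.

Approving it now would confuse good separation of the libraries with good chromatin data. Higher magnesium tends to depress the ATAC fraction of reads in peaks (FRiP), and the added background is genomic DNA, which a search for cDNA will miss. Transposase that outlasts the washes is thought to regain activity and cut newly released DNA, while residual adapters serve as unwanted primers.

Returning to 2 mM would sacrifice transcripts. Instead, retain 4 mM and supplement the master mix before encapsulation with two reagents. The first is 1 µM decoy DNA, a duplex that gives Tn5 another target and cannot be amplified by the assay's primers. The second is 0.5 µM adapter-complementary oligonucleotide, made nonextendable by a 3′ block. Concentrations refer to the finished droplet.

A suitable base contains enzymes, primers and RNase inhibitor in 25 mM Tris pH 8.3, 30 mM NaCl, 1.75% PEG8000 and 1 M betaine, with 0.5 mM dNTPs, 3.5 mM additional dCTP and 1 µM template-switching oligonucleotide. Include 0.2% IGEPAL CA-630 for lysis and 8 mM DTT to dissolve disulfide-crosslinked beads. Reverse-transcribe initially for 90 minutes at 42°C, since longer incubations can also cost FRiP, and complete gap filling before any denaturation.

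Validate on a single preparation divided into five portions: one at 2 mM and four at 4 mM, receiving no additive, decoy, blocker or both. At matched depth, the supplemented reaction should approach the low-magnesium FRiP and preserve the high-magnesium RNA UMIs per nucleus. As a separate task, tally and remove cross-modality reads by the constant sequence following the barcode. About 0.5% is a reasonable goal, with fewer than 0.1% of ATAC fragments spanning splice junctions.

The mechanism is mostly inference, and experience in mouse does not guarantee success in human muscle. Either reagent can give much the same benefit alone. Titrate again after changing Tn5 load, primers or nucleotides, which bind magnesium, and verify that the blocker does not impair barcoding. If Tn5 and free adapters are completely removed beforehand, the supplements may be dispensable.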